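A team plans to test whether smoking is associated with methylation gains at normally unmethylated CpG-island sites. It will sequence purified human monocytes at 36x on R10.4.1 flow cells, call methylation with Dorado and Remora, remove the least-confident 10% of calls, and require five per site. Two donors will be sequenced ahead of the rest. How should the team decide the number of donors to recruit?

Differing proportions of blood cell types would ordinarily be the first concern, but purifying monocytes largely deals with that.

Any sample size calculation, however, assumes that measurements will be available, and here each must first pass a fixed test. Cases that naturally score low can fail however often they are tried. An antibody whose inhibition of a virus plateaus below 50%, for instance, is recorded as inactive at every dose by a test requiring half-inhibition.

A site that rarely earns a confident call is similarly stranded, and might be missing in donor after donor. Power calculated from mean coverage would be too high, and untested sites might be mistaken for unaffected ones. Even at 36x, filtering can put about 10% of island sites below five calls, probably because the caller finds them consistently ambiguous. They appear to be largely unmethylated, like the team's targets.

The team should provisionally allow 10% island dropout on top of low-coverage losses, then replace this lightly supported figure using its first two donors. It should record total and passing calls per site, count filter losses by genomic context, and calculate power from the observed passing calls in its target islands. If important sites drop out, it should try a looser threshold or another caller before fixing recruitment, since extra depth may rescue few.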